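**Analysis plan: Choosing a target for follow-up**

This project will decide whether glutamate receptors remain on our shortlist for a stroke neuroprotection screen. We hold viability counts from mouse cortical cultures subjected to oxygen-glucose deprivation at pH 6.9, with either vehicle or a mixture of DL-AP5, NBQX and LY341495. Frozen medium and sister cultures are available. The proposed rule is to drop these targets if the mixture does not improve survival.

Death counts in acidic, energy-starved cultures reflect both glutamate receptor activation and acid-sensing ion channel 1a (ASIC1a). Our mixture could suppress the first while strengthening the second in two ways. L-AP5 in the racemate potentiates ASIC1a directly. In addition, even a cocktail made with D-AP5 can raise extracellular glutamate severalfold, and glutamate also potentiates the channel. The proposed rule could therefore discard a real target, so we will proceed as follows.

1. We will describe the existing counts only as the net effect of that mixture.
2. New cultures will receive vehicle, 50 µM D-AP5, or D-AP5 with 10 µM NBQX and 10 µM LY341495. Each treatment will run with and without 100 ng/mL psalmotoxin-1 to inhibit ASIC1a. This pairing is the essential control.
3. We will match media within 0.02 pH units after drug addition, because a 0.1-unit mismatch can mimic the potentiation. We will exclude CGS19755, which also interferes with glutamate's action on ASIC1a.
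4. We will verify in sister cultures that the inhibitor suppresses acid-evoked current, and use knockout neurons if suppression is poor.
5. We will assay glutamate in both stored and new medium.
6. Within each independent preparation, we will calculate protection as the dead fraction without receptor blockers minus the dead fraction with them. We will do this separately with ASIC1a active and inhibited, and report confidence intervals for both values and their difference.
7. We will also test L-AP5 alone and alongside D-AP5. The underlying evidence is limited, and cancellation of protection by L-AP5 has not been directly shown.

Protection confined to ASIC1a-inhibited cultures will suggest a masked receptor contribution and keep these targets on the shortlist for combined treatment. We will deprioritize them only if useful protection can be excluded in both conditions.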